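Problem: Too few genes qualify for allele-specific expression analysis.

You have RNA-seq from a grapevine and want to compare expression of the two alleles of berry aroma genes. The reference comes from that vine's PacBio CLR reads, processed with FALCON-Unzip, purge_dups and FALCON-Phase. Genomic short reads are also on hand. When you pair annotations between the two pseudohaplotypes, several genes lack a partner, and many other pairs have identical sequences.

Likely cause: The reference may have lost alleles during mincing. FALCON-Phase normally keeps just the aligned portion of a haplotig, dropping ends that differ structurally from the primary. Adjusting RNA mapping cannot recover those alleles.

Diagnosis: Compare minced length with the purged input, setting aside unplaced haplotigs. Run Merqury on the input and on the two phases together. An enlarged peak of missing k-mers at half depth signals lost heterozygous sequence. If losses are small, leave placement alone.

Remedy: In the script that turns alignments into placements, set every placed haplotig's start to 0 and its end to its total length. Continue locating it by alignment. Redo mincing, Hi-C mapping and phasing, and confirm that the missing peak stays near baseline.

Identify allelic differences by aligning the unzip-style haplotigs to the phased primaries. Identical pseudohaplotype pairs may simply be primary sequence copied where no haplotig exists.

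Caution: The fix is lightly tested and does not prove that restored ends are correctly phased. Check genomic depth and breakpoint-spanning reads before calling any unpaired gene hemizygous.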